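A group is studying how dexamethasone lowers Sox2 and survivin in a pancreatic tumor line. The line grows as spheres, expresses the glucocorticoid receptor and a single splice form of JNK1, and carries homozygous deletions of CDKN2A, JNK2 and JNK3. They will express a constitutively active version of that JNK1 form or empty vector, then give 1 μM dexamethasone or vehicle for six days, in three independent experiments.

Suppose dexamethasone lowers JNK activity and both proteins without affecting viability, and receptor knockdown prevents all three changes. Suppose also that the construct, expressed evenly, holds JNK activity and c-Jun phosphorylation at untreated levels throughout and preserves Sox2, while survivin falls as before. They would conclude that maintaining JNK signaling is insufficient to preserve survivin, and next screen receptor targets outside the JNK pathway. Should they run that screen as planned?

The proposed conclusion depends on whether the construct really maintains the signaling that dexamethasone removes. Ordinarily, restoring one JNK isoform would leave open the possibility that survivin depends on another. Here JNK2 and JNK3 are deleted, and the construct matches the only JNK1 splice form expressed, so there is no missing isoform to invoke. Even expression excludes a large unrescued population, and activity held at untreated levels throughout excludes both a lapse in rescue and a stress response to excessive signaling.

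An engineered kinase need not behave exactly like the native one. Constitutive JNK activity is commonly obtained by fusion to its activator MKK7, which could alter localization or scaffold binding. However, MKK7 is highly selective for JNK, c-Jun phosphorylation is normal, and Sox2 is preserved. The construct therefore reaches a nuclear substrate and sustains a downstream outcome in the same cultures in which survivin falls. A defect confined to some survivin-specific substrate remains conceivable, but nothing points to one.

Six days of 1 μM dexamethasone could also cause nonspecific stress, yet viability is unchanged and receptor knockdown prevents all three effects. The solvent is covered by the vehicle group. Survivin is expressed mainly in G2 and mitosis, so its decline could reflect slower cycling, which CDKN2A deletion does not preclude. That would affect how directly an eventual hit regulates survivin, but it would still be a receptor-dependent effect that maintained JNK signaling fails to prevent, and the screen could identify its mediator.

The claim is also suitably narrow. It allows that JNK may contribute to survivin expression, and says only that keeping JNK active is not enough. With the Sox2 rescue serving as an internal positive control, and assuming the three experiments agree, that reading can be held with considerable confidence. Further JNK experiments would take time with little prospect of changing the next step. The group should run the screen as planned.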